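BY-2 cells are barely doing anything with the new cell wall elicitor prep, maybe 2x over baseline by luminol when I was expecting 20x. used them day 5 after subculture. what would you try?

I'd first try younger cells, washed and rested. By day 5 BY-2 can be less responsive, and spent medium can consume peroxide. Wash day 3 or 4 cells into 175 mM mannitol, 0.5 mM CaCl2, 0.5 mM K2SO4 and 2 mM MES at pH 5.8, using about 0.1 g/ml, then shake for two to three hours.

In the same run, test your prep, a known elicitor (your previous batch or 1 µM flg22), and both together. That separates the main possibilities:

1. If the known elicitor is also weak, suspect the cells or detection. Check the reagents with a few micromolar H2O2. Luminol is dim at acidic pH, so try reading aliquots in phosphate buffer near pH 8 with fresh peroxidase. If detection is fine, start a fresh culture from callus.

2. If the known elicitor works alone but fails in the mixture, the prep is probably scavenging peroxide or shifting pH. Adjust the pH, then dilute or desalt it, bearing in mind that dialysis can lose small active fragments.

3. If only the prep alone is weak, it has too little activity. Try 10 to 500 µg/ml, and revisit the hydrolysis if that stays flat.

Look at the raw baseline too, since rough handling raises it and shrinks the fold change. Wide-bore tips help. If luminol remains troublesome, medium alkalinisation is an easy independent readout.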